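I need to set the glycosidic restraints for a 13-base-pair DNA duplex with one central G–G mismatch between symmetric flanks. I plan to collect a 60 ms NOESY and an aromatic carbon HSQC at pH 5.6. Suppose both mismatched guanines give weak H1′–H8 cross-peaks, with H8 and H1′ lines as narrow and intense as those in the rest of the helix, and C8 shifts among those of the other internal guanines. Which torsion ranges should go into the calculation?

A weak H1′–H8 NOE normally means anti, since those protons are about 3.7 Å apart in an anti nucleotide and about 2.5 Å apart in a syn one. Do I have any reason to read it differently?

I would if the peaks were broad. In short, mildly acidic duplexes, a G–G mismatch with symmetric flanks can give broadened aromatic and NOESY peaks along with two upfield iminos, probably from a Hoogsteen pair whose guanines trade syn and anti roles. A faint cross-peak is then poor evidence of a long distance.

But in the case I am considering, H8 and H1′ are narrow and at full intensity on both residues. No signal has gone missing, so a substantial syn population would show up as a stronger NOE. The carbon shifts agree, since a syn guanine would have its C8 downfield. The ordinary reading holds, and a modified strand would be a needless expense.

The job is therefore routine:

1. I will confirm both guanine assignments through the sequential walk, so that I don't confuse an intraresidue peak with one to a neighbouring sugar.
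2. I will integrate the two H1′–H8 peaks and compare them with those of Watson–Crick guanines, using cytosine H5–H6 as my short-distance reference.
3. I will give both residues the same generous anti range that I use for the stem.
4. I will add the measured distances to the flanking pairs. Hydrogen bonds across the mismatch need their own evidence, so a visible imino alone won't earn a restraint.
5. I will calculate the ensemble and inspect the violations as I would for any duplex.

With those spectra, the mismatch goes into the calculation as anti–anti.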